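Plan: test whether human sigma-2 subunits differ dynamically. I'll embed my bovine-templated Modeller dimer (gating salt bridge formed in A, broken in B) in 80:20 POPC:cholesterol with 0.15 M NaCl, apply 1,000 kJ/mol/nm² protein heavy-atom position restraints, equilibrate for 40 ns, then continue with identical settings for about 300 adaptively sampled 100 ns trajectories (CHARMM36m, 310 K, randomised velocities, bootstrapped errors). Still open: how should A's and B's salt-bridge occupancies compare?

Let's start with what can move. We equilibrate with every protein heavy atom restrained, then continue with identical settings, so the restraints stay on in production. That includes the side chains forming the salt bridge.

We can set the spring against thermal energy. At 310 K, kT is about 2.6 kJ/mol, so a 1,000 kJ/mol/nm² restraint allows fluctuations of roughly 0.05 nm along each axis. Switching between a formed and a clearly broken bridge takes perhaps 0.2 to 0.4 nm of movement. That costs roughly 20 to 80 kJ/mol for one atom, and several must move together. Against this, a salt bridge typically offers a few to perhaps 20 kJ/mol, so the restraints win.

Could sampling rescue us? We have 30 µs in total, ample for many free side-chain rearrangements, but a combined penalty of 100 kJ/mol suppresses them by roughly 10¹⁷. New velocities and adaptive restarts leave each atom tethered to the same reference position. We would see flickering only if a starting distance sat close to our cutoff.

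So we should expect A near 100% occupancy and B near 0%, with tiny bootstrap errors. That difference would reproduce the bovine-templated starting model and tell us nothing about human subunit dynamics. We should taper the restraints off, equilibrate freely and run production unrestrained, reweighting for adaptive sampling. We should also start from swapped bridge states, because identical subunits should have equal long-run occupancies, and persistent asymmetry would then reveal slow exchange or coupling between them.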